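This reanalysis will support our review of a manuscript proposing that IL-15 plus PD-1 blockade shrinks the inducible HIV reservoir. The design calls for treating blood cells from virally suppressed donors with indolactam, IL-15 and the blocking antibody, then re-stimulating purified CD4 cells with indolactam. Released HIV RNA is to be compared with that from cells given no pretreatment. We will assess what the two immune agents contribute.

Comparing the full combination with untreated cells credits the immune agents with indolactam's effect, since that pretreatment alone lowers re-stimulated RNA in about half of donors. We will request four identically re-stimulated arms per donor: vehicle, indolactam, indolactam with matched controls, and indolactam with both agents. The first two will identify lowered baselines, which could conceal a benefit. Nulls will be classed as inconclusive wherever the matched control is too weak or variable to show the claimed reduction. Elsewhere, we will accept active versus control as the agents' added effect on inducible RNA under this regimen.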